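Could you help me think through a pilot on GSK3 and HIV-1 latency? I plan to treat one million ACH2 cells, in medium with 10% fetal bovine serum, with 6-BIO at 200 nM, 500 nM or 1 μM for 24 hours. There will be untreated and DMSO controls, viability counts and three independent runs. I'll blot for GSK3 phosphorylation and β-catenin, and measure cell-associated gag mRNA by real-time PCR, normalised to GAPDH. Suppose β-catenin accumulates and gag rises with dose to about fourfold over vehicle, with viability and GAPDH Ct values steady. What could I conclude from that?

You could conclude that 6-BIO produces a modest, dose-dependent rise in HIV-1 gag RNA in ACH2 cells at concentrations that inhibit GSK3, consistent with partial latency reversal.

β-catenin accumulation is good functional evidence of GSK3 inhibition. The DMSO control accounts for the solvent, while steady viability and GAPDH Ct values argue against toxicity or a shifting reference gene. Fourfold is about two PCR cycles, which is readily resolved, and a dose response across three independent runs would be convincing for a pilot. Because 6-BIO can also inhibit other kinases, attributing the rise specifically to GSK3 would be the next step, using an unrelated inhibitor or a knockdown.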